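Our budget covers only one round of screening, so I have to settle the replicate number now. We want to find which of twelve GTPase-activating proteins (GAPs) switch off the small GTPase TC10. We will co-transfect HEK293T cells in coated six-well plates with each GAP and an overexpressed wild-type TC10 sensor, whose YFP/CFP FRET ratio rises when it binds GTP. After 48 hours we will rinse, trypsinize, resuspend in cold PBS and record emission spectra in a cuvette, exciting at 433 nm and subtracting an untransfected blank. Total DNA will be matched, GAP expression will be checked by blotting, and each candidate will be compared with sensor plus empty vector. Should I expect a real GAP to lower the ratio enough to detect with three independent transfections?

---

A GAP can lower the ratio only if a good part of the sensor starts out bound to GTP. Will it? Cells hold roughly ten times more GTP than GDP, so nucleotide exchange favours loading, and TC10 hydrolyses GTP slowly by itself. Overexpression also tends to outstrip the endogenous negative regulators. That suggests a high signal while the cells are on the plate. But will it last into the cuvette? They must first be trypsinized and suspended, and TC10 belongs to the Rho family, whose activity is closely tied to cell shape and attachment. The harvest could thus reset the very quantity being measured.

This is grounds for worry, but it yields no prediction. The missing fact is an empirical one: in HEK293T cells, overexpressed TC10 sensor drops to about its inactive level after trypsinization, with no added GAP at all. Whether lost adhesion or another action of trypsin is responsible remains unclear. Either way, candidates and empty vector would all read low together.

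My answer is no, with good confidence, whatever the replicate number. Keep the cells attached and measure their ratios by imaging or in a plate reader. First compare spare sensor-only wells, attached and trypsinized, to verify the higher starting signal, and carry a known GAP such as p50RhoGAP through the screen. Three independent transfections are then a reasonable minimum.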